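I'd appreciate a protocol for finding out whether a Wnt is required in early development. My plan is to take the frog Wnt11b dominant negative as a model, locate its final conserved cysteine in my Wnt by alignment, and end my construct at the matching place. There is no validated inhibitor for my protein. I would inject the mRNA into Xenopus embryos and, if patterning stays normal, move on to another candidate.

Your endpoint is borrowed from a different protein, and matching positions need not give matching potency. In mRNA-injected Xenopus, frog Wnt11b inhibits well at 282 residues and less well when 12 shorter. Human WNT11 does the reverse, being weak at the aligned 283 and stronger at 271. Which pattern your Wnt follows is an open question, so normal embryos could simply mean a feeble reagent.

1. Make two constructs, one with the aligned endpoint and one ending 12 residues before it. Keep native endings as a precaution, since one frameshifted ending nearly inactivates the human 283 form in these embryos.

2. Inject them at equal doses, with separate groups for the full-length protein and a delivery control. The Wnt11 recipe is a starting point: about 7–8 nl of 70 ng/µl mRNA per side at the 4–8 cell stage, directed at dorsal mesoderm. Adjust the targeting to your tissue.

3. Pick a measurement on which too little and too much signal look different. For Wnt11, that is pitx2c at stages 30–32, scored as left, right, bilateral or absent. Full-length protein mainly gives bilateral staining, and the inhibitor's most common defect is absent staining. Malformations and reduced β-catenin reporter activity occur with both full-length and shortened human WNT11, so don't rely on those.

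4. Select on inhibition, whatever the protein levels. Retain the aligned construct if it inhibits clearly and at least as well as the other.

5. If the shorter construct wins, adopt it and attempt rescue with full-length protein to test specificity. Use a range of rescue doses, because an excess causes its own defects.

6. If both are weak, examine abundance on a western blot, then try more mRNA, different endpoints or a knockdown.

Clone both versions now, and keep this candidate on your list until you have blocked it effectively.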